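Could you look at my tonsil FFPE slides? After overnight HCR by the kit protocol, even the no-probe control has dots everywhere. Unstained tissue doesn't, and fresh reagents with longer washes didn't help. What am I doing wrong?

You may be doing nothing wrong. I can't see the slides, but my best bet is that the kit's hairpin concentration is too high for overnight amplification in this tissue. Dots that appear without probes but not in unstained sections point to the hairpins. A few probably stick or open spontaneously and grow into polymers that washing won't remove.

These are the causes I'd consider, likeliest first:

- Excess hairpin gives fairly uniform dots throughout the tissue. Lower each hairpin from 60 to 6 nM (1 µL of each 3 µM stock per 500 µL) and keep the overnight incubation, since shortening it also dims real spots.
- Misfolded or aggregated hairpins tend to give uneven, bright specks, often on bare glass too, and fresh reagents won't help if handling is the cause. Heat h1 and h2 in separate tubes at 95 °C for 90 seconds, cool for 30 minutes in the dark at room temperature, and combine in room temperature buffer just before use. Spin the stocks and pipette from the top.
- Sticky tissue components give dots concentrated in particular places, such as eosinophil granules, collagen or dried edges. Pre-amplify for an hour, keep sections wet throughout, and exclude obvious granular cells from scoring.

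Treat 6 nM as a starting point. For the next run, amplify adjacent sections overnight at 6, 20 and 60 nM, pairing a no-probe control with a positive probe at each concentration. PPIB shows whether you retain sensitivity, while CD3E or MS4A1 lets you check for the expected T zone or follicular pattern. Image everything at the same settings and choose the lowest concentration that preserves detection in known positive cells, aiming for well under one dot per cell in the control.

Also take one section through all the pretreatments and buffers without hairpins, unless your unstained control already had that. Dots there would mean the processing is producing autofluorescence or deposits.

If dilution leaves the real signal too faint, put your weakest target in 647 and increase the probe concentration or number of probe pairs. If dots persist even at 6 nM, try shortening the incubation to between 90 minutes and four hours, then test each amplifier alone and replace the offending amplifier or dye.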